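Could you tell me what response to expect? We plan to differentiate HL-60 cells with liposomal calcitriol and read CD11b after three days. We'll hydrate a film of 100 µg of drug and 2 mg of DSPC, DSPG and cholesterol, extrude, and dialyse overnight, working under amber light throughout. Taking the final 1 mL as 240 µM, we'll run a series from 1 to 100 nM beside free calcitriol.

Most people would worry first about light destroying the calcitriol, but your amber lighting takes care of that. I would look at the 240 µM, which describes what goes in before a purification and is being used for what comes out.

Purifying a carrier removes whatever it has failed to hold. A greasy molecule isn't guaranteed a place in a membrane just because it dislikes water, and the particles can form perfectly well without it. Every dilution then inherits the same unseen shortfall.

Here the drug can be lost at the extruder or in the dialysis bath, so your cells will get less than the label says. Expect the liposomal curve to lie far to the right of the free drug's, or to look flat. You might then decide that HL-60 cells take up liposomes poorly, when the liposomes had almost nothing to deliver.

The size of the loss is a particular fact about this formulation. Cholesterol-containing DSPC liposomes retain only about 2% of the calcitriol, probably because their saturated chains pack too closely to admit it. Your stock will be near 5 µM, and your top dose near 2 nM. A cationic version does no better. Replace DSPC with unsaturated DOPC, which retains about 60% and should give roughly 145 µM, with little change in size or zeta potential. Measure calcitriol by reversed-phase chromatography before extrusion and after dialysis, and build the dilution series from the second value.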